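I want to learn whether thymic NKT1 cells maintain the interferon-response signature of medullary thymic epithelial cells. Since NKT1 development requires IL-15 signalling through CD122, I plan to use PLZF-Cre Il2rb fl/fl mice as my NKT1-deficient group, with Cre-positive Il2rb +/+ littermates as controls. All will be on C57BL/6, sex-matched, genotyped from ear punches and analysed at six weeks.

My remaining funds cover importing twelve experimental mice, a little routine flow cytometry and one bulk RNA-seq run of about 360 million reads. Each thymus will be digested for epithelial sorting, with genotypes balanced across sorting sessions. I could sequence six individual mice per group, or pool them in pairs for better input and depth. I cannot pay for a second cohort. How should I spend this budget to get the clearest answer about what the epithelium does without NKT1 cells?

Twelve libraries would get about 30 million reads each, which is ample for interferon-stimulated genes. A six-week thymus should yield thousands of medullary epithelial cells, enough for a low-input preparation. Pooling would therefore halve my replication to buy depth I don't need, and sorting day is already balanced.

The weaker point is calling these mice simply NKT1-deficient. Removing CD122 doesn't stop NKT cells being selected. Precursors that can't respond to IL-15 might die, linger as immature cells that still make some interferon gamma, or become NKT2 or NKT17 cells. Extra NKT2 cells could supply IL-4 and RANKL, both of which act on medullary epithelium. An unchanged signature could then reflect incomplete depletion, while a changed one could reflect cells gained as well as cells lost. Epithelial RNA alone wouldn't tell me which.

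More basically, what tells me there will be any depletion? A requirement for CD122 predicts cell loss only if the protein disappears before it has done its job. This driver switches on in the NKT lineage after positive selection, excision of two alleles takes time, and receptor already made can linger. Late-deleting cells might mature normally alongside cells that never delete. I risk spending everything on two groups with much the same NKT1 population, and staining at harvest would only explain why the money was wasted.

So I won't commit to this cross yet. I'll use the flow budget to have a few spare mutant and control thymi from the source colony analysed before import. CD1d tetramer with PLZF, T-bet, ROR gamma t and CD122 will show absolute NKT1 numbers and remaining receptor, and also settle whether the other subsets expand. Unless NKT1 cells are largely gone, I'll switch to a model whose depletion is established. The twelve mice I eventually buy will be sequenced individually, six per group.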